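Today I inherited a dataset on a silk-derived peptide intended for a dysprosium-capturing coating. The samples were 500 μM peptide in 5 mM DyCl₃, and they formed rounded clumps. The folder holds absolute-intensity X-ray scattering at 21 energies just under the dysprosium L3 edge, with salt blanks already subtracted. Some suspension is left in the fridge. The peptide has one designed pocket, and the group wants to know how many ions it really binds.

Ten ions were supplied for every pocket, and that surplus catches my eye. Some may have collected in the clumps as plain salt, beyond the reach of a blank. A uniform peptide–metal sphere would treat it as bound and could be about ten times off, even with chloride added for charge balance. I need to give the salt its own phase.

First I will solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R at every q, using dysprosium's anomalous corrections, and make sure that I_R ≥ I_C²/I_S.

My spheres will have lognormal radii and contain peptide·Dyₓ (1), peptide-free DyCl₃ (2) and water in the leftover volume. Each solute gets a volume fraction φᵢ and density dᵢ, so its formula mass Mᵢ gives nᵢ = φᵢdᵢN_A/Mᵢ. Converting to Å⁻³ and writing Zᵢ for electrons per formula, I have:

Δρ = n₁Z₁ + n₂Z₂ − 0.334(φ₁ + φ₂),

n_Dy = xn₁ + n₂.

Next I will fit I_S = Δρ²P, I_C = Δρ·n_Dy·P and I_R = n_Dy²P together. In P = rₑ²N⟨V²F²⟩, rₑ is the classical electron radius, N the particle concentration, V the sphere volume and F its normalized amplitude. I will float x, N, both densities, both fractions, the mean radius and the width.

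The group gets x. Quoting n_Dy/n₁ would put the salt straight back in.

I cannot expect a unique split from phases that share a form factor. I will step through x, refit everything else, and note how chi-squared and the acceptable range respond to physically reasonable bounds. Also, x times the aggregated peptide concentration must not exceed 5 mM. A value a little above one would not worry me, since spare carboxylates can bind too.

This model has had little testing, and its salt phase is an inference. I will therefore pellet, wash and redisperse the leftovers, then measure dysprosium by ICP-OES and peptide by ultraviolet absorbance. If x wanders, I will trust that measurement.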